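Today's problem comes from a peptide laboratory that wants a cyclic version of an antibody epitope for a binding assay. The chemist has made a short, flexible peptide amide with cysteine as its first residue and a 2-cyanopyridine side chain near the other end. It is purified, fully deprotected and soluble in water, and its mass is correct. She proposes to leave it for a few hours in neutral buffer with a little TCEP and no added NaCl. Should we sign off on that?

You may remember a setting where such mild conditions would disappoint us. When free cysteine has to condense onto both nitriles of a dicyanopyridine attached to a protein, millimolar reagent in salt-free buffer can achieve essentially nothing overnight. There we use 300 mM NaCl together with 0.5 M aminothiol. That reagent is a separate molecule, and it carries a charged carboxylate.

Now look at where our chemist's cysteine is. It is the first residue of the very chain that carries the nitrile. Its carboxyl group is tied up in a peptide bond, and its amine and thiol are held near their reaction partner. This is the ordinary intramolecular cyanopyridine ligation, which goes readily in neutral water. Her plan is sound, so let us walk through it.

First, prepare the buffer with about 1 mM TCEP to keep the thiol reduced. Second, dissolve the peptide at roughly 0.5 mM or less, since dilution favours ring closure over reactions between chains. Third, check that the pH is about 7.5, because both TCEP hydrochloride and acid left from purification can pull it down.

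Fourth, leave the solution at room temperature, and take samples for LC-MS at the start, after an hour and after a few hours. What should you look for? Ring closure releases ammonia, and nothing joins from outside, so the product is 17 Da lighter than the linear peptide. Follow the reaction until that product has replaced the starting material.

Finally, purify the cyclic peptide by reversed-phase HPLC, confirm the mass of the collected fraction and freeze-dry it for the assay.

She has no reason to add salt for this reaction. Adding concentrated free cysteine would actually do harm, because it would compete for the nitrile she needs to close the ring. We can sign off on the procedure as she wrote it.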